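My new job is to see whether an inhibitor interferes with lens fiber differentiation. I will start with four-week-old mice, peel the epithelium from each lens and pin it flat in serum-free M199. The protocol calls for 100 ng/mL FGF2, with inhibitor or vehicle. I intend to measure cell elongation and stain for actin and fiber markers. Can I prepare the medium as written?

Cutting the FGF2 on reflex could leave my controls undifferentiated and make an effective inhibitor look useless. The 1 ng/mL dose belongs to intact young mouse lenses cultured for a day, where omitting FGF2 gives spiky, misshapen fiber bases and higher doses crowd the tips.

My tissue is peeled epithelium. I am asking explants to become fibers, and that takes a high dose. There is no existing array of hexagonal fiber bases for me to preserve. I will make up 100 ng/mL as written and use it for both inhibitor and vehicle.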